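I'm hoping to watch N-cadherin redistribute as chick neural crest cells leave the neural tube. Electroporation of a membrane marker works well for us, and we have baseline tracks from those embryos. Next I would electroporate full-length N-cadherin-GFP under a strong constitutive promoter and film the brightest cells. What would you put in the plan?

I would change the construct first. Extra full-length cadherin can stop migration. Removing only its adhesive function is also risky, because the remaining tail probably draws catenins away from the native protein, as in a dominant negative.

Join the signal peptide, prodomain and EC1 directly to EC5, omitting EC2–EC4. Continue through the transmembrane segment and its few adjoining charged residues, then put GFP in place of the remaining tail. The aim is a passenger that pairs sideways with the embryo's own N-cadherin.

Support for this design is limited to zebrafish granule neurons with timed induction, so test both your cells and your promoter:

1. Verify that your crest population still expresses N-cadherin at the stage filmed, since the reporter needs that partner.
2. Score emigration, chains, speed and heading in the brightest cells against unlabeled neighbors, with a dominant negative to show what disruption looks like.
3. Check that the reporter colocalizes and co-immunoprecipitates with full-length N-cadherin carrying another tag.

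Then film, using your membrane marker to distinguish surface signal from internal pools.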